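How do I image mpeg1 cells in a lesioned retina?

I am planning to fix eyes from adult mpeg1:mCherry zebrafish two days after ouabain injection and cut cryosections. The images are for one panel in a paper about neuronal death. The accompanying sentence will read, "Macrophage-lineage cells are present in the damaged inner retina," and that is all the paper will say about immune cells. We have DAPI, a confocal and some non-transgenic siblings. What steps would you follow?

The red signal in these sections comes from cells that have expressed mCherry under the mpeg1 promoter, which marks the macrophage lineage. A clearly labelled cell in the damaged layers is therefore direct support for your sentence.

The reporter does have a weakness at your time point. One to three days after ouabain, it can miss macrophage-like cells, even though it labels all L-plastin⁺ leukocytes in control retina. Why is not known. Anyone comparing cell numbers at that stage should count by L-plastin. You are claiming only presence, however, and unlabelled cells cannot undo the presence of labelled ones. The reporter alone is adequate for that.

1. Fix and embed the eyes by your normal procedure, protecting them from light. Process a lesioned non-transgenic sibling alongside them, so that you know what background fluorescence looks like in damaged tissue.
2. Cut 5 µm cryosections through the lesioned retina, counterstain with DAPI and mount them.
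3. Find the damage in the DAPI channel first, looking for disrupted inner layers and condensed nuclei. This locates the lesion independently of the red cells.
4. Set the mCherry acquisition so that cell bodies are clear without saturating. Image the non-transgenic sections with identical settings.
5. Take a short stack, and confirm that the red signal belongs to cells with nuclei and stands above the background.
6. Look at sections from several fish to make sure that your chosen field is typical.
7. Show an overview and an enlargement, with scale bars and the retinal layers marked. Give the line and time point in the legend.

Describe the cells as mpeg1:mCherry⁺, without suggesting that they represent every immune cell in the field. If you see them within the lesion, use the reporter images and keep your sentence as written.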